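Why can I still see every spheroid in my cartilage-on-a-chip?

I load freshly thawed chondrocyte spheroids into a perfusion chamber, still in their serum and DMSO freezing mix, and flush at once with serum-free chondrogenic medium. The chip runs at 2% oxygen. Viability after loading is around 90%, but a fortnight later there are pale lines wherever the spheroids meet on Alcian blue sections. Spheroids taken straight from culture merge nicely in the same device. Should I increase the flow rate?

Fix that first flush before adjusting flow. It removes protein and DMSO simultaneously, which can kill each spheroid's skin while barely denting total viability. Those skins then become enduring, glycosaminoglycan-poor boundaries.

Start with a new vial and wash off-chip in warm solutions. Use 10 mL of DMSO-free medium containing 90% serum per 1 mL thawed, followed by five minutes in 50% serum and five in 10%. Rinse serum-free, then load. The oncotic shock explanation remains tentative, so check confocal live/dead images for a dead rim with and without this change.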